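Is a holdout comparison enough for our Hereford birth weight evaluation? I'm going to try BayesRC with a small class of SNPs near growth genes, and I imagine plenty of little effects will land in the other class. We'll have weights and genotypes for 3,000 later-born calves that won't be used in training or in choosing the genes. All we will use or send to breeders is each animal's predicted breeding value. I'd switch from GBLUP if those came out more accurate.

Yes, go ahead with the holdout. Those little effects would matter if you were counting them to argue that growth genes miss part of the trait. BayesRC can put large numbers outside an annotation in simulated cattle even when nothing there is causal, so that argument would need calibrating against traits with known causes. You are only using breeding values, and your later calves test those directly, whether or not the model has credited the right SNPs.

Train BayesRC and GBLUP on identical records, then predict all 3,000 calves with each, keeping the effects from both classes in the BayesRC score. Correct the calves' weights for the usual factors, including sex, age of dam and contemporary group. Compare how strongly the two sets of predictions correlate with the corrected weights, and use a paired bootstrap over sire families to put an interval on the gap. Also check that weight regressed on prediction has a slope close to one.

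Switch if BayesRC shows a convincing gain with a reasonable slope, and stay with GBLUP if it doesn't.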